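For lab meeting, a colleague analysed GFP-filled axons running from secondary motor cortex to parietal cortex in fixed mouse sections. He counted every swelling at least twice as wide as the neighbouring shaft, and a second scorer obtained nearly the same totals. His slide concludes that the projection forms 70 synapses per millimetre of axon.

The agreement shows only that the counting is repeatable. Even wide swellings can be non-synaptic, and both scorers would miss shaft synapses. He should relabel the number as raw varicosity density and show how 70 × p / s varies, where p is the synaptic fraction of swellings and s is the optically detected fraction of presynaptic sites. Assuming 0.5–1 and 0.7–1, respectively, yields 35–100 per millimetre. Reports from other groups are mixed, so a firm synapse claim requires measuring both fractions on his own axons with electron microscopy.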